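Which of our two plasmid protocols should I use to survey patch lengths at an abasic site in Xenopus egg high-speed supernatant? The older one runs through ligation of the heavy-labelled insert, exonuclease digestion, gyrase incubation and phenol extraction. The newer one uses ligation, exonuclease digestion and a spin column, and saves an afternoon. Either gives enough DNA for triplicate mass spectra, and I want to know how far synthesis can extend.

Best answer: Most people would worry about leftover nicked plasmid, but both protocols remove that with exonuclease.

What separates them is the conformation of the finished product. Two preparations can be equally pure and identical in sequence, yet draw different behaviour from the same enzymes. A shortcut that changes conformation can therefore change the answer.

Your newer protocol stops at relaxed circles, because that is what ligase makes, while the older one winds negative supercoils into them. In this extract the relaxed form gives shorter patches, so the shortcut would make you underestimate how far synthesis goes. You can't rely on the extract's topoisomerases to even things out. The difference probably arises as proteins gather before the strand is cut, though that is unproven.

Use the older protocol, because supercoiling reveals long patches that ligated DNA largely hides. With uracil, patches beyond 2 nt rise from almost none to roughly two-thirds, and abasic sites shift in the same direction. Allow about three hours with gyrase and ATP at 37°C, keeping half the batch as a mock-treated comparison. Phenol-extract and precipitate both halves, and verify them on a gel without intercalator, since ethidium separates the two forms poorly. Then run them together and report each distribution with its topology and downstream sequence.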